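An enzymologist would assume that the fast gel band of LC3B is all protein attached to lipid. I read that a soluble intermediate can run there too, exaggerating the product until the membranes are spun down and measured separately.

A pharmacologist would likewise credit albumin when a fatty oligonucleotide travels in an albumin-sized peak. Yet that peak can survive without albumin, possibly thanks to similarly sized proteins. Both readings let one coordinate name a molecule.

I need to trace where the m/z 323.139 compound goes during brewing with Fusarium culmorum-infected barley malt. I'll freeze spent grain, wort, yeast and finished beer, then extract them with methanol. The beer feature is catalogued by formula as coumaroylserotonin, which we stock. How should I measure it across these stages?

My coordinate is mass, and isomers are my hidden occupants. Following mass alone could splice different compounds into one history, while following the standard's fragment could make the beer compound seem absent. Fragmentation can divide them, as centrifugation divides LC3B.

The feature in such beer gives cinnamoyl at 131.05, unlike coumaroylserotonin's 147.04, which puts its extra oxygen on the amine. I'll optimize 323.1 → 131.05 on beer extract and keep 323.1 → 147.04 alongside it. Grain, wort or yeast might contain real coumaroylserotonin, so I'll repeat the acyl-ion check and standard spike in each. I'll follow each peak separately, using relative responses corrected for matrix effects.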